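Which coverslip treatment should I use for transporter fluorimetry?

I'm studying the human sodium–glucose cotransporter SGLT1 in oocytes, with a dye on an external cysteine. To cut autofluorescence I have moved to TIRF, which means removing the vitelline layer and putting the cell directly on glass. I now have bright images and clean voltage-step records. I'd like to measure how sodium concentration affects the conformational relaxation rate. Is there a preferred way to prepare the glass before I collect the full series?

The usual first move is to block with BSA so that the cell sticks less. However, BSA adds just a few nanometres, and what you need is room for current to flow under the cell. Coat with high-molecular-weight polyethylenimine (PEI). A polycation sounds like the wrong choice, but it forms a watery cushion that supports the membrane inside the roughly 100 nm excitation depth.

Otherwise your visible membrane seals onto the glass and charges slowly, whatever the electrodes say. Its time constant is approximately resistivity × capacitance per area × contact radius squared, divided by six times the gap. For a 200 µm radius, expect on the order of 10 ms with a 5 nm gap, or 1 ms with 50 nm. That delay could hide your sodium dependence.

Here is the procedure.

1. Clean the glass in piranha (three parts 30% H₂O₂ poured slowly into seven parts concentrated H₂SO₄). Get trained first, wear protection, work in a fume hood, exclude organics and never cap it.
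2. Wash with lots of water and keep the slips immersed.
3. When ready, nitrogen-dry one and add a cured silicone chamber.
4. Make pH 7.4 saline from 96 mM NaCl, 2 mM KCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 20 mM HEPES.
5. Leave 750 kDa PEI in that saline on the glass for half an hour. Use about 8.6 mg/mL, which is 200 mM if counted as repeat units.
6. Rinse repeatedly with saline, finishing with the chamber filled.
7. Shrink your oocyte in hypertonic medium, peel it and ease it down.

Then stain some cells with di-8-ANEPPS and compare their undersides on PEI and plain glass. You want charging several times quicker than your quickest relaxation, so change the coating or lessen the contact if necessary. Check too that individual molecules are detectable and average to the bulk signal.

PEI hasn't been ranked against other coatings, and its thickness and submillisecond performance are unknown. Back up fast rates with cut-open voltage-clamp fluorimetry.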